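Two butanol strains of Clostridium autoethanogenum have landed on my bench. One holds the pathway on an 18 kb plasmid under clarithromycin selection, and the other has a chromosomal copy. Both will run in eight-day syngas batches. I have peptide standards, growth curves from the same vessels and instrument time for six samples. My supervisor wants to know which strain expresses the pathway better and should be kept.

Six samples buy me one triplicate harvest. Mid-log tempts me because it avoids late changes, but those changes may be what separates these producers. The plasmid could start well and fade even with clarithromycin present.

I'll find each plateau on the curves and harvest as it begins, with gas still available and density not yet falling. Then I'll compare summed enzyme abundances. One harvest won't tell me whether low expression faded or started low. The evidence behind this timing is slim, so final butanol titers get the last word.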